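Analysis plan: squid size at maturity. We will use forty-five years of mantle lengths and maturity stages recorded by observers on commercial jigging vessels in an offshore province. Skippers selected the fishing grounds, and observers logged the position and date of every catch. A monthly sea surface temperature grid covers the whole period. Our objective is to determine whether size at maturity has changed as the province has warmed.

We will first test whether the fished waters shared the province's warming. A fleet moving east or west into different water can introduce a trend as large as the climate signal, despite latitude and month adjustment.

We will regress gridded temperature on month, centered latitude and year twice: for fished cells and months, weighted like the squid data, and for all cells and months. We will compare the year coefficients and their intervals. If they disagree, size trends will be reported for the fished locations, with no attribution to regional warming without further evidence.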